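When a signal takes two things to produce, silence cannot tell you which was missing. In flies, a fluorescent marker of DNA rearrangement can stay dark when it sits inside a gene that the cell doesn't use. Possibly the marker is shut down with its host, so darkness needn't mean that the DNA is unchanged.

Or take bacteria engineered to need a supplied wall component. Mutants that overcome this need are undercounted on ordinary agar, probably because they rupture before making colonies. A protective medium with sucrose and magnesium recovers more of them.

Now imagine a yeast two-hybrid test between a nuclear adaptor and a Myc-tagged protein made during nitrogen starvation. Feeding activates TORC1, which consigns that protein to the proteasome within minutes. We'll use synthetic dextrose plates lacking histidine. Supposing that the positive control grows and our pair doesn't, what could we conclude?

Very little, because growth takes both binding and a surviving partner, and losing either looks the same. Our protein corresponds to the silenced marker or the ruptured mutant. It is probably destroyed on these plates, and the control says nothing about that. Declaring no interaction could throw away a real one.

So we make the medium protective. Resist reaching for rapamycin, since inhibiting TORC1 enough to protect the protein may stop the growth we need. Target the proteasome with 75 µM MG-132, plus 0.5% DMSO and 0.003% SDS to get it into cells, and wait three days beside drug-free plates. Those doses aren't optimised, so before believing a second negative, show by immunoblot that the protein's level rose.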